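Molecules often interact less well in a simplified test because their natural neighbours add contacts or maintain their shape. For example, beads bearing a malaria coat protein need much more antibody than live parasites do before white cells engulf them. The crowded native coat possibly captures antibody better, though handling differences may contribute.

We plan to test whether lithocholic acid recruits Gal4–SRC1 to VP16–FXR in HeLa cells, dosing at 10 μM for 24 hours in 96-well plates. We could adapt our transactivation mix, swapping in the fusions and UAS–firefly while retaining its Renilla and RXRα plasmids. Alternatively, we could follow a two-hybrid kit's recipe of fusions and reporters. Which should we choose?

The recipes differ in how much of the natural complex they preserve, and the barer system risks understating binding.

| Role | Antibody test | Two-hybrid |
|---|---|---|
| Reduced system | Coated bead | FXR without added partner |
| Likely support | Native coat | RXR |
| Mistaken verdict | Antibody is weak | Lithocholic acid cannot recruit SRC1 |

Choose the adapted mix. Although Gal4 takes care of DNA binding, FXR can still need cotransfected RXR, probably because the cells supply too little. Without it, weaker bile acids can look inactive, and even a potent agonist can show no PGC-1α recruitment. Begin with 50 ng firefly reporter, 1 ng Renilla, 5 ng of each fusion and about 5 ng unfused RXRα per well. Titrate RXR against an empty-vector control, then hold it at the lowest clearly and consistently effective dose.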